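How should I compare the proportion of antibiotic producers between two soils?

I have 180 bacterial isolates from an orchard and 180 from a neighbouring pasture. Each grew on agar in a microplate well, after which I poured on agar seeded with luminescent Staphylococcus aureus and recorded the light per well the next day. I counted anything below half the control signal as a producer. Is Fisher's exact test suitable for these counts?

Best answer: Redo the counts before testing them. Hydrophobic antibiotics seem to spread poorly through an agar overlay, so reporter cells can die above a producer but keep glowing at the wall. Your reader sums the well, and that ring can be far brighter than background. Meanwhile, nonproducers can halve the light just by competing. You need the reporter in broth, so that real producers can go dark enough for a strict cutoff.

1. Regrow the isolates in triplicate on 100 µL of agar in black plates, humidified at 30°C for seven days. Keep a replica without reporter.
2. Dilute an overnight reporter culture 1:100 in LB and grow it at 37°C to OD600 0.4. Adjust to 5 × 10^7 CFU/mL, then dilute 1:100 in nutrient broth.
3. Add 100 µL per well. Include reporter-only wells, reporter-free blanks, known nonproducers and a known producer of a hydrophobic antibiotic.
4. Incubate humidified at 30°C. Read at 24 hours, and at 48 for slower producers.
5. Count a hit only at or below the blank mean plus four blank standard deviations (SD).
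6. Check that Z′ = 1 − 3(reporter SD + blank SD)/(reporter mean − blank mean) exceeds 0.5, and image a plate for rings. The method has had little validation, so make sure your known strains sort correctly.
7. Confirm hits from the replica by inhibition zones, testing extracts in broth if no zone appears. Competition or strong acidification can also darken wells.

Then compare the confirmed counts, describing them as detectable producers because weak ones will be missed. Fisher's test is reasonable if the isolates are independent, but isolates sharing a soil core call for an analysis that allows for clustering.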